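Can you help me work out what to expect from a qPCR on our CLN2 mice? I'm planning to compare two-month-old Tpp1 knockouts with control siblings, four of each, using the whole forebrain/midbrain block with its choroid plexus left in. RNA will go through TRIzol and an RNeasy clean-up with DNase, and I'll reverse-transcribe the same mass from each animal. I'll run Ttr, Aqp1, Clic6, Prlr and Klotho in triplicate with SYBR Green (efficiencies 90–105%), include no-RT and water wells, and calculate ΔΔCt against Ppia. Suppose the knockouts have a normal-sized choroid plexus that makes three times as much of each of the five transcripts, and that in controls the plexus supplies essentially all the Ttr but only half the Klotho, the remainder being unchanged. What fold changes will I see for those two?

Let's set each transcript's control level to one. All the Ttr comes from the plexus, so tripling its output gives 3. For Klotho, we triple one half and leave the other alone, giving 1.5 + 0.5 = 2. The plexus contributes so little of the block's total RNA that loading equal masses barely alters either ratio.

Now suppose we got a wrong answer despite clean no-RT and water wells and good efficiencies. One thing those controls cannot see is a shift in Ppia, which would divide every fold change by the same factor. Ppia would have to double to erase the Klotho increase and triple to erase Ttr. It is an abundant, broadly expressed transcript averaged over a large block, and at two months we would not expect wholesale changes in cell composition. A drift of roughly 10–20% would leave the conclusion intact. Since we load equal RNA, we can also check whether raw Ppia Ct values differ by genotype.

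The other blind spot is dissection, because losing plexus lowers its transcripts without touching Ppia. To mimic a threefold Ttr rise, we would have to retain only a third as much plexus in controls as in knockouts. With the ventricles left inside a consistently cut block, that is unlikely. We should keep the rear boundary consistent so that fourth-ventricle plexus is not variably included, but small differences should mainly add scatter.

We should see about threefold for Ttr and twofold for Klotho, corresponding to ΔΔCt values of about −1.6 and −1.0. The smaller Klotho change reflects dilution by unchanged expression elsewhere in the block, even though both genes rise equally in the plexus.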